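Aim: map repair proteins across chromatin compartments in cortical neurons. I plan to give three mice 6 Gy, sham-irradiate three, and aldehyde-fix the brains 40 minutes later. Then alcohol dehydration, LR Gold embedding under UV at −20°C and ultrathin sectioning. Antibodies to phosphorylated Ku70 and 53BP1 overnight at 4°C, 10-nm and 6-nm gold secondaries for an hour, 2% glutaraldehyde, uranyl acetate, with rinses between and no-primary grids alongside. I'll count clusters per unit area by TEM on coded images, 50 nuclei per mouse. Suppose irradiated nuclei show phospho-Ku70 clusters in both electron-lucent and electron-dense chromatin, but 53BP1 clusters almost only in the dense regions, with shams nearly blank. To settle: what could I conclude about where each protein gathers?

Nearly blank shams mean that the clusters are radiation-induced, and clean no-primary grids would exclude stray secondary binding.

Could dehydration and embedding damage open chromatin, or rinses strip its label, so that 53BP1 only appears confined? That would require lucent regions to lose their repair complexes or fail to hold antibody. Yet phospho-Ku70 clusters are present in those regions after identical processing. The loss would have to be selective for 53BP1 and almost complete, which is unlikely for a large chromatin-bound protein cross-linked before dehydration. Nor would the smaller gold be missed there, since 6-nm particles are easier to see against a pale background. Preparation is a poor explanation for the difference.

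Express counts per area of each compartment, with the mouse as the replicate (three per group).

Conclusion: 40 minutes after 6 Gy, phospho-Ku70 gathers in both euchromatin (lucent) and heterochromatin (dense) of cortical neurons, whereas 53BP1 clusters form predominantly in heterochromatin.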